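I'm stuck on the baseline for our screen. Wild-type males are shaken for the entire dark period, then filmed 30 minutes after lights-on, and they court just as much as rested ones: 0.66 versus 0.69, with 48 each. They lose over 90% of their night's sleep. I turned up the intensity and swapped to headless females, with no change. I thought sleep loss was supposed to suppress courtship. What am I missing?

Most likely it's your schedule. One 12-hour night of shaking can leave courtship at lights-on nearly intact, so I'd shake longer rather than harder. With lights-on as ZT0, try 16 hours, ZT12 to ZT4 or ZT8 to ZT0, at about 15 seconds per minute, and film 30 minutes later. Shifting your 12 hours to ZT16 to ZT4 can also reduce courtship, though less. This may vary with strain, so pilot both durations with rested controls at each test time.

Measure walking speed to catch simple exhaustion. To control for mechanical stress, give the same total shaking over 8 hours, at 30 seconds per minute, ending at the same time. If those males court much more, that points to prolonged sleep loss.

If 16 hours doesn't work, I'd consider these, in order:

1. Sleep pressure may be too low. Shaking can inflate beam counts, so 90% may be an overestimate. Leave some deprived males undisturbed and look for rebound over 3 to 6 hours. If it's weak, randomise the pulses and extend to 24 hours.
2. The assay may be too easy. A female at close range may override sleepiness. Try larger chambers, around 20 mm or more, with intact females or dim red light, and score latency as well as index.
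3. Handling may rouse them. Load males behind a divider without anaesthesia, let them settle for 10 minutes, then open it gently.

If they rebound but still court normally after all that, accept that baseline. You could screen for lines that become sensitive to sleep loss, or replicate a published protocol exactly, including its strain, if you need suppression.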